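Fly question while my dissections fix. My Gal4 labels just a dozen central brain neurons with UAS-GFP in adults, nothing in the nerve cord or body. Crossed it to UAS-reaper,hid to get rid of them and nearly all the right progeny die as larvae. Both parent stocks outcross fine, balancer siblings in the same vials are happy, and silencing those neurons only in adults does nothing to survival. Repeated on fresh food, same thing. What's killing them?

Most likely your Gal4 is expressed somewhere vital in embryos or larvae, such as the gut, trachea or other neurons, and reaper and hid are killing that tissue. Adult GFP only shows where the driver is on in adults. The other real possibility is that your dozen neurons are themselves needed in larvae, say for feeding or molting, which adult silencing wouldn't reveal.

To tell these apart:

- Cross to a bright UAS-GFP and examine whole embryos and larvae, especially just before the stage when they die. Compare with driver-free siblings, because the gut autofluoresces. G-TRACE can reveal earlier, transient expression.
- Add elav-Gal80 or nSyb-Gal80 to the ablation cross. Continued death points to non-neuronal tissue, while rescue points to neurons, though not necessarily your twelve.

Either way, I'd add tub-Gal80ts and ablate in adults. Raise them at 18°C, then shift to 29 to 30°C for about five to seven days after eclosion, with parental controls shifted alongside. Development takes about twice as long at 18°C, so start the crosses soon. Confirm the loss by counting cells, ideally with a marker independent of Gal4, because mature neurons can resist reaper and hid.

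If the cells survive, adult-only Kir2.1 or tetanus toxin will do if you just need their output gone. If you need them absent throughout development, narrow the driver with split-Gal4 or a FLP intersection, provided the neurons themselves prove dispensable in larvae.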